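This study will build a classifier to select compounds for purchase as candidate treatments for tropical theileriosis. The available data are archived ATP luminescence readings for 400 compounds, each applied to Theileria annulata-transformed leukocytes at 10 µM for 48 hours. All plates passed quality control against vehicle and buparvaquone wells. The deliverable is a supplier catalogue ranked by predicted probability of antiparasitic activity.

Training labels will come from direct parasite counts. Host cells can proliferate normally for days despite a reduction in load comparable to that from buparvaquone. Labels based on ATP would teach the model to reject such compounds and to favour general cytotoxicity.

Compounds will be re-assayed under the original conditions, with vehicle and 50 ng/mL buparvaquone, then stained with DAPI and for H3K18me1. If capacity is limited, a subset will be chosen for chemical diversity without reference to luminescence. Parasite nuclei will be enumerated in at least 50 cells per condition in three experiments.

The endpoint is 1 − (treated nuclei per cell / vehicle nuclei per cell). Reductions exceeding three vehicle standard deviations will be labelled active, irrespective of host growth. Compounds without images will be marked undetermined and excluded from training and validation. Host counts will be stored separately, and actives that lower them will be tested on uninfected cells before inclusion.

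The frequency of host-sparing activity is unknown, so we will plot parasite reduction against relative host count to assess it in this collection before fitting the model.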